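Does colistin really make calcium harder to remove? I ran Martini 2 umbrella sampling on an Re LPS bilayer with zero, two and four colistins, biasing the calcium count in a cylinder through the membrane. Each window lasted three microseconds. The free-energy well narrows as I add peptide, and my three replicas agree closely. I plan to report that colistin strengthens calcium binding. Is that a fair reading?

Not yet. Calcium depletion can freeze Martini 2 headgroups and their water, and colistin brings this on sooner, possibly reversing the trend. Your replicas might agree because they all froze.

For every window's final microsecond, map the time-averaged lateral density of calcium, core sugars and headgroup water separately. Also compute the mean root mean square fluctuation of the lipid A phosphates. Sharper spots, especially in water, plus smaller fluctuations than in unbiased, peptide-free LPS indicate freezing.

Compare only where all loadings remain mobile. If narrowing tracks freezing, report that you cannot separate it from binding.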